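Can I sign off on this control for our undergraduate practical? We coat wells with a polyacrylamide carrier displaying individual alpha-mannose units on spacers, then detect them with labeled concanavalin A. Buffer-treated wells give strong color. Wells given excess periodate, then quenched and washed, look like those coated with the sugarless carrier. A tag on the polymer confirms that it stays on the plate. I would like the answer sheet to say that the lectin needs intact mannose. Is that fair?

Yes, that is a fair conclusion, and you can keep the practical as it is.

The time to distrust a periodate control is when the material has complex glycans with several layers of residues. Some linkages leave a sugar without the vicinal diol that the reagent attacks. Such sugars survive, and damage farther out may improve access to them. One lectin can then lose binding while another gains it, as can happen with galactose-rich hemocyanins.

Your polymer displays individual mannoses. They are all terminal, they all have oxidizable diols, and they sit directly on spacers. There is no second layer of carbohydrate that could survive and become a new ligand. Oxidation opens the rings that concanavalin A recognizes, so the loss of color means just what you think it does.

Have the students average their replicates, subtract the sugarless carrier value, and express the oxidized signal as a percentage of the buffer-treated signal. Since the coating is retained, they can attribute the difference to destruction of mannose.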